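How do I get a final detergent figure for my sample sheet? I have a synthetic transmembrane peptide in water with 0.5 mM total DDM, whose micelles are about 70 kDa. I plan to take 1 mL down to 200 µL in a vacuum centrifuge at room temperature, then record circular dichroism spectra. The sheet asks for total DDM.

Best answer. This resembles a familiar difficulty, in which an additive is assumed to concentrate in step with the sample. That assumption can fail when the departing liquid can carry the additive away. In filter concentrators, micelle mass and cutoff don't predict the outcome, which varies with device and starting concentration. Dilute DDM escapes through 50 kDa polyethersulfone, yet accumulates in 30 kDa polyethersulfone or 50 kDa regenerated cellulose devices, for unknown reasons.

Your water leaves as vapour, though, and DDM isn't volatile, so it all stays in the tube. Use the ordinary calculation: multiply 0.5 mM by 1,000/200, and enter 2.5 mM.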